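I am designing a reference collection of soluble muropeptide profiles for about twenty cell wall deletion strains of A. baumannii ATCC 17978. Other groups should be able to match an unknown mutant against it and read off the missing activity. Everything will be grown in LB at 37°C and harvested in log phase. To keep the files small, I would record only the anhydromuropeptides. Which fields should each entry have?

Add the UDP-linked precursors, or your collection will invite false matches. Deleting elsL, the recycling carboxypeptidase gene, and deleting ldtAb, the periplasmic transpeptidase gene, both raise anhydro-tetrapeptide from an undetectable wild-type level. Reduced anhydro-tripeptide will not rescue the match, since it falls without LdtAb too.

For every extract, record UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide on the same instrument as the fragments. Expect abundant tetrapeptide precursor and reduced pentapeptide in the elsL entry. Expect no detectable tetrapeptide precursor in the ldtAb and wild-type entries. Accept an absence only when the pentapeptide is visible.

Attach muramidase profiles of overnight sacculi for those three strains. The ldtAb wall lacks 3-3 cross-links and tripeptide stems, while the elsL wall has extra of both but less cross-linking overall. State the strain and growth conditions, because these signatures cannot yet be assumed to transfer.

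Then make the precursor a required matching field. Direct users who find it toward an import block and a carboxypeptidase assay, and tell those with raised anhydro-tetrapeptide but no precursor to profile their mutant's wall first.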